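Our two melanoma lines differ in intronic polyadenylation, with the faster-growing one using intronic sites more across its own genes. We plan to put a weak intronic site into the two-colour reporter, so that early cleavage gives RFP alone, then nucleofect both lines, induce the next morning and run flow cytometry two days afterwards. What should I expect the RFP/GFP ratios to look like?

Possibly closer than you would like, and the reason lies in where the measured gene resides. Your expectation comes from genes in chromosomes, but the measurement will come from DNA that has just arrived. Differences between cell types can fade on such templates, even when those templates are otherwise responsive. This is an observation from a small number of lines, and it has no established explanation.

The faster-growing line ought to have the higher ratio, but its lead may be slight or lost in the scatter. You might then decide that its intronic bias has nothing to do with general processing activity, and drop a sound hypothesis.

Intronic poly(A) reporters, like tandem ones, can understate differences between lines when transiently transfected, and a good response to a cleavage inhibitor doesn't rule that out. Integrate yours with piggyBac, which can recover the contrast. Prepare three separate pools in each line, do likewise for a version without the intronic site, and give them about two weeks under selection. Induce side by side and subtract each line's control from its median log2(RFP/GFP). If the reporter captures the endogenous bias, the faster-growing line should come out higher.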